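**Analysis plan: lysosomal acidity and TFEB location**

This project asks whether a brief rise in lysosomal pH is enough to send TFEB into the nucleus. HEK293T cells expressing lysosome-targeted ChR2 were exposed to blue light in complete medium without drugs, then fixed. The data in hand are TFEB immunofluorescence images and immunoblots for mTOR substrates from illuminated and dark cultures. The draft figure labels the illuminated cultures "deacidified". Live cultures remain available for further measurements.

**Primary decision.** We will withhold the label "deacidified". Although ChR2 conducts protons, it acidifies lysosomes when V-ATPase is active and alkalinises them only under pump blockade. It also inhibits mTOR and moves TFEB into the nucleus, so neither readout demonstrates lost acidity.

**Direction check.** ChR2 cells will receive 10 µg/ml pHrodo Red dextran for six hours, followed by a one-hour chase and 488 nm stimulation. We will calculate background-subtracted F/F0, where F0 is the prestimulation signal. Brightening within roughly one to three minutes will indicate acidification. Reversal with bafilomycin A1 will implicate V-ATPase.

**Test of the hypothesis.** We will raise pH with the lysosomal chloride pump NpHR3.0 at 594 nm. TFEB will be scored only after lysosomal pHluorin brightens at a power that leaves controls carrying just the tag and reporter unchanged.

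**Limits.** The expected directions have little replication, and whether NpHR3.0 moves TFEB is unknown. Any response could also reflect voltage or other ions. We will not quote pH units without calibration.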